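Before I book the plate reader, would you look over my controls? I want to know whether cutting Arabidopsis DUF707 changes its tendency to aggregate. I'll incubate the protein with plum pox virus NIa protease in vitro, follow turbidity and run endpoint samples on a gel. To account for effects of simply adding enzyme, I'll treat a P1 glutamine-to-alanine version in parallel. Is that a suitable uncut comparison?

Your comparison is suitable. Trouble arises when a P1 alanine mutant continues to be cleaved, as EML2 does in Nicotiana benthamiana leaves. For DUF707 digested in vitro by plum pox protease, however, replacing that glutamine does prevent cutting, so further mutations are unnecessary.

Match the concentrations of the two substrates, give each active or inactive enzyme, and incubate them together. Your endpoint gel will document wild-type cleavage alongside the turbidity readings. Keep the construct you have chosen and book the reader.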